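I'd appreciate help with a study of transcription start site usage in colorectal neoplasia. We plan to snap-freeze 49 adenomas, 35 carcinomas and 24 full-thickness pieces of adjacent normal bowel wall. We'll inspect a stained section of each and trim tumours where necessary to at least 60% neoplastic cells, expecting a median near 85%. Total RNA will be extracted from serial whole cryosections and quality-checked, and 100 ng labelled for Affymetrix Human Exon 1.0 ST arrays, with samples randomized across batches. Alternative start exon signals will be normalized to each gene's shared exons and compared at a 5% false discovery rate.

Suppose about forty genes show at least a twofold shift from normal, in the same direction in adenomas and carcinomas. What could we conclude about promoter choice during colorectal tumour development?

The obvious reading is that these genes switch promoters early, in adenomas, and keep that choice in carcinomas. However, your tumours are mostly neoplastic epithelium, whereas full-thickness normal wall is largely muscle and submucosa, with epithelium a minority. Any gene using different promoters in those tissues could shift twofold, in the same direction in both tumour groups, without changing in any cell. Normalizing to shared exons corrects overall expression but leaves this mixture effect intact.

You could therefore conclude only that start site usage differs between the sampled tissues. To attribute it to tumour development, use normal mucosa, ideally isolated crypts or microdissected epithelium, and see which shifts remain.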